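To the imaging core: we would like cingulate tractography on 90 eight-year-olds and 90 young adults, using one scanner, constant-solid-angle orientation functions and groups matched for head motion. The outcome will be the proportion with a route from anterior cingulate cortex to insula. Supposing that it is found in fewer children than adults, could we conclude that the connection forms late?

Children's fidgeting would be the obvious objection, but your motion matching deals with it. What concerns us is that detection requires a slender tract to be followed across bulky ones. At such junctions the tracker responds to relative strength, so a tract can disappear merely because its neighbours outweigh it.

The neighbours here are the cingulum, forceps minor and anterior thalamic radiation. In young adults, expect them to hide the insular route in roughly two thirds of people, and to obscure the ventrolateral prefrontal route too. We suspect a similar problem in children, though its size is unknown. You could mistake a changing balance between bundles for a new connection.

We would first inspect both groups for scarce lateral streamlines and mainly anterior–posterior orientations in deep frontal white matter. Given those signs and good alignment, we would divide the amplitude for each voxel and direction in that region by its across-participant standard deviation, then rerun the same tracking. This can restore the adult routes, although it hasn't been tested with multi-tissue deconvolution and needs checking at this age. You would receive corrected and uncorrected proportions. If anatomically plausible routes emerge in the children, their initial absence was no evidence of late formation.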